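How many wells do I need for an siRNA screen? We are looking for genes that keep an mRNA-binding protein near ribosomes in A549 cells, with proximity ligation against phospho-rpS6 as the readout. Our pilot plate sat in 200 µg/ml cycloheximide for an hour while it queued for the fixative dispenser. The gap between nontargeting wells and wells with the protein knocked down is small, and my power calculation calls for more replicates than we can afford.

Best answer: Recheck that gap before budgeting. Such long, heavy cycloheximide exposure can erase much of a translation-dependent signal, and emetine may too. Repeat the pilot with vehicle, your current treatment, and 100 µg/ml for 15 minutes at 37 °C, staggering additions so fixation follows promptly. Calculate (drug − knockdown)/(vehicle − knockdown) from dots per cell, and blot phosphorylated and total eIF2α to detect initiation arrest. Test this directly, since proteins may differ. Keep a drug only with a ratio near one and unchanged phosphorylation. Then recalculate replication from that condition's gap and variance, or from vehicle's.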